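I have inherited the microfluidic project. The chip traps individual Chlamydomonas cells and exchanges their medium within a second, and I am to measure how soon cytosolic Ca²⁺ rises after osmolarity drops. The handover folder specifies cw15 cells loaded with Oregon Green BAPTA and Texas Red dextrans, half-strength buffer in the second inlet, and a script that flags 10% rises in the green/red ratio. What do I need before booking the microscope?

I need a walled wild type first. Although wall-deficient cw15 sounds easier to stimulate, such strains can stay silent on dilution even when they respond readily to salt. Half-strength buffer is also too mild, so my second inlet gets deionized water with 50 µM CaCl₂. Spikes average only about 6% with these dyes, so I will count ratios over 3% above baseline for at least two consecutive frames, recording at 3-5 frames per second. Evidence for the strain difference is thin, so any cw15 run will have walled cells alongside.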